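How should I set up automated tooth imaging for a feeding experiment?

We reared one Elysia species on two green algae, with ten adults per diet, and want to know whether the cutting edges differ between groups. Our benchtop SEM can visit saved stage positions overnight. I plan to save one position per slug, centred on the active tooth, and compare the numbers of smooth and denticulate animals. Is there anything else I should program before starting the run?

**Best answer**

A single Elysia can have smooth and denticulate teeth at the same time, and the states need not follow tooth age. Its active tooth may be smooth while an older one in the descending limb has denticles. Your plan could therefore classify a slug by whichever tooth happened to be in use when you preserved it.

The big change is to save positions for **all accessible, fully formed teeth in both limbs**.

1. Put each ribbon on its side so that the edges are exposed. Capture a map and number away from the active tooth in both directions.
2. Check that your benchtop instrument resolves fine denticles, ideally on a tooth known to have them. Poor resolution pushes scores toward smooth.
3. Queue close-ups covering each entire edge, including the ascending limb, the active tooth and the whole descending limb.
4. Give each tooth a spreadsheet row with animal, diet, position, damage and state. Mark concealed, contaminated or snapped edges as unscorable. Revisit apparently smooth edges at another tilt before accepting them.
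5. Calculate denticulate teeth divided by scorable teeth for each limb of each slug, keeping both counts. The teeth are subsamples, so they do not increase your number of replicates.
6. Describe animals with both states as "smooth or finely denticulate within one radula", and show both with tooth numbers. Keep "smooth" for animals without denticles in either limb, and give coverage and resolution.

Look across your adults before offering a cause. Consistently denticulate unused teeth and smooth used teeth would support wear, but feeding cannot have smoothed a mature tooth that was never used. If the states are scattered, report that and leave the reason open. Nobody should promise you a particular pattern, because mixed radulae are poorly documented. If you find them, also note that this character alone cannot diagnose your species.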